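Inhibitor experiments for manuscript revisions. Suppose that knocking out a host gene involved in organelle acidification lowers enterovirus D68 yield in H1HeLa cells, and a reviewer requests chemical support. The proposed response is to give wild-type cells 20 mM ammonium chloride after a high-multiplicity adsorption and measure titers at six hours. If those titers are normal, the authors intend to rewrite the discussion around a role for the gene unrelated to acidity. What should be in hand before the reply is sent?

The reply needs results from two addition times, because the proposed experiment alone would prompt an unjustified rewrite.

1. Keep the group treated from the end of adsorption. Expect normal final yield, which in this system does not show that acidification is dispensable.
2. Add a parallel group that first receives 20 mM at three hours. This falls midway through exponential growth, and the same dose then sharply lowers titer and reduces viral RNA. Extra replicates of the first group cannot reveal this.
3. Give each group a drug-free control with matching medium changes, so that handling is not mistaken for inhibition.
4. Leave the drug on and harvest everything at six hours. Compare each titer with its own control, so that both effects are measured at the same endpoint.
5. Describe a larger drop after the later addition as a drug-sensitive window. Timing alone does not prove a requirement for low pH, so it cannot establish the knockout's mechanism.

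Send the reviewer both schedules, and do not revise the gene's proposed role on the strength of the continuous treatment.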